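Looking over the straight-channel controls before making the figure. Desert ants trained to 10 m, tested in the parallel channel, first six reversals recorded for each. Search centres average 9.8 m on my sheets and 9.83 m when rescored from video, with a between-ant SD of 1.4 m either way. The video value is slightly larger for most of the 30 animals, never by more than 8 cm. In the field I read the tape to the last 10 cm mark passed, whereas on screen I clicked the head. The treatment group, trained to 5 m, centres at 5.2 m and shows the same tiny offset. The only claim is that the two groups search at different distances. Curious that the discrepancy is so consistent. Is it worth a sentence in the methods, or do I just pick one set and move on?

Use the video values for both groups and move on. The offset is what you'd expect from your two ways of reading position. Taking the lower 10 cm mark rounds down, by about 5 cm on average, whereas clicking the head doesn't, so the video should come out a few centimetres larger for most ants. Your 3 cm is in that range, appears in both groups and has no bearing on a separation of 4.6 m.

The methods only need to say which measurement you used, although the agreement makes a nice check to include: "Reversal positions were scored from video as the position of the head, and the resulting search centres agreed with field tape readings to within 8 cm." Just confirm that the 8 cm limit also holds for the 5 m group.

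For the figure, plot each ant's search centre with the group means and 95% confidence intervals, and add reference lines at 5 and 10 m so readers can see each group sitting at its training distance.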